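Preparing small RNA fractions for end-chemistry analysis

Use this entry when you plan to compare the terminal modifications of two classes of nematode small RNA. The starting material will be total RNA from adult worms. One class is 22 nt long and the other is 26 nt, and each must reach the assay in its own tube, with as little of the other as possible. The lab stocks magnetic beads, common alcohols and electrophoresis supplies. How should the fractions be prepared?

A gel can often be avoided when short fragments differ by about 20 nt and some carryover is acceptable. In that case, SPRI beads at 7.5% PEG with an intermediate isopropanol concentration can capture the longer fragment and leave most of the shorter. These RNAs differ by only four nucleotides and must be separated almost completely, so denaturing PAGE is the right tool.

1. Cast a 15% polyacrylamide gel with 7–8 M urea in TBE, using RNase-free reagents. The dense gel resolves small differences in length, and urea suppresses folding.

2. Pre-run the gel and flush the wells, because urea that collects in them distorts bands.

3. Mix the RNA with formamide loading buffer, heat it at 70 °C for a few minutes and chill it. This releases paired strands so that they migrate by length.

4. Load 22-nt and 26-nt RNA markers, leaving an empty lane between them and the sample to limit contamination. Avoid overloading, since broad bands would overlap.

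5. Run until the bromophenol blue nears the bottom. A long run gives you room to cut between the two sizes, which matters most for purity.

6. Stain with SYBR Gold and view under blue light to avoid UV damage. Cut a narrow slice level with each marker, using a fresh blade for each so that you don't transfer RNA between them.

7. Crush the slices separately and soak them overnight in cold 0.3 M sodium chloride, which lets the RNA diffuse out.

8. Filter off the gel and precipitate with ethanol and glycogen. The carrier helps recover small amounts. Wash the pellets and dissolve them in water.

9. Check a portion of each fraction on an analytical gel to catch a misplaced cut.

Use the gel for this preparation, and send the fractions for analysis once each shows the expected size.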